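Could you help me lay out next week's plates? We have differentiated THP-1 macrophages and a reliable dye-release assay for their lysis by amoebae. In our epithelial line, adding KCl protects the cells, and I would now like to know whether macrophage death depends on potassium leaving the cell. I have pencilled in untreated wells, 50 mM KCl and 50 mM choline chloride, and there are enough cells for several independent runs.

The lysis you record in each well reflects any potassium-specific protection together with whatever else added salt does, perhaps osmotically or through channels. Choline and sodium can both protect strongly at 50 mM, so your layout could conceal a real preference for potassium. Here is what I would do.

1. Give most of the plate to concentration series. Use 0, 1.6, 3.1, 6.25, 12.5, 25 and 50 mM added cation as KCl, NaCl, choline chloride and potassium sulfate, halving the sulfate's molarity. Keep both controls, because their ranking can change between cell types.
2. Add amoebae immediately after the salts and read at one hour. Use matching amoeba-free wells to subtract leakage and reject harmful doses, then normalize to killing without added salt.
3. Fit sigmoid curves with free lower plateaus to obtain half-inhibitory concentrations (IC50s). Look for control-to-KCl ratios reliably above one and agreement between the potassium salts. Macrophage evidence is thin, so calculate confidence intervals from your independent runs.
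4. If protection is selective, test the host's role by pretreating macrophages with channel blockers and washing before challenge.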